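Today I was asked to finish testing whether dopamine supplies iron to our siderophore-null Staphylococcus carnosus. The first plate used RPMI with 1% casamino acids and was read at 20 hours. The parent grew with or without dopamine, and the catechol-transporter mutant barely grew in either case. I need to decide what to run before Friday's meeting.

Most people would first remake the mutant, assuming it is sick. But casamino acids can contain catechol-like iron carriers, so my dopamine-free wells may already feed the parent through that transporter. I will grow both washed strains without dopamine, with and without casamino acids, each with and without 20 µM FeCl₃. If the supplement favors the parent and iron closes the gap, I will confirm by complementation. Then I will retest dopamine in defined medium where both strains grow poorly unaided and well with iron.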